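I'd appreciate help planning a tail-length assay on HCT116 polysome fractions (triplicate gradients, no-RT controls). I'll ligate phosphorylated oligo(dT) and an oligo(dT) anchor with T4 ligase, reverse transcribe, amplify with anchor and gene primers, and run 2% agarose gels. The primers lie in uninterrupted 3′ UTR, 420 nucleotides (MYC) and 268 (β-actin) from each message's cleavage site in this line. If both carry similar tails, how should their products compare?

The gel reports the length of each amplicon, which is the distance from gene primer to cleavage site, plus the copied tail, plus the anchor's added sequence. Ligated oligo(dT) tiles the tail and the anchor is joined near its distal end, so a population of tails gives a smear or loose ladder. A message with almost no tail would give only a faint, compact product near the minimum size, or nothing if it could not be primed.

One possible confusion is that alternative transcript isoforms could give different product sizes and masquerade as long and short tails. To matter, an abundant isoform would have to differ by tens of nucleotides between the primer and the tail. Here that stretch is uninterrupted and the cleavage sites are specified for this cell line, so upstream splicing or promoter differences cannot affect it. The usual few nucleotides of cleavage heterogeneity are below what this gel resolves.

PCR also favours shorter products, and some anchors will sit within the tail, so both smears will be weighted toward their lower edges. This can understate tail length, but it affects both genes and should not erase the large fixed difference between them. The more abundant β-actin may look brighter and, if overamplified, broader, so each reaction should be stopped before its plateau.

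With similar tails, the MYC products should therefore run about 152 bp larger than the β-actin products, with a similar spread in base pairs. For illustration, a 100-nucleotide tail and roughly 20 nucleotides of added anchor would give about 540 bp for MYC and 388 bp for β-actin. A 2% gel separates these readily, although the MYC smear will look somewhat more compressed. Tails should be compared after sizing against a ladder and subtracting 420 or 268, along with the anchor contribution.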